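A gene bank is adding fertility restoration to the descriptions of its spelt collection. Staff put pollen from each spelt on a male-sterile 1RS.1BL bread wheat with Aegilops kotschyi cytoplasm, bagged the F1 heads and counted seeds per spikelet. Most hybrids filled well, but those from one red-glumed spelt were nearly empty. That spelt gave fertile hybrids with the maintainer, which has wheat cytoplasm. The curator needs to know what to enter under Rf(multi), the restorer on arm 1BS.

**1. Can the curator enter "nonrestorer"?**

No, the entry should read "unresolved". A working Rf(multi) can give an almost sterile F1 and then restore normally after one backcross, still as a single copy. The fertile hybrids with the maintainer show that the cytoplasm is involved, but they do not show that the spelt's 1BS is at fault.

**2. What would settle the entry?**

Pollinate the sterile F1 with the 1RS.1BL maintainer. Use markers to find the offspring carrying the spelt's 1BS, about half of them. Bag their heads and count seeds per spikelet beside a known single-dose restorer, the sterile tester and wheat-cytoplasm controls. Matching the single-dose restorer, usually at about 2 seeds per spikelet, indicates a functional allele. Enter "nonrestorer" only if sterility survives further backcrosses and a second tester.

**3. Which outcome should the curator expect?**

Recovery is the likelier one. However, the evidence is limited to a few wheats and the cause of the F1 sterility is unknown, so this spelt's own backcross counts must decide.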